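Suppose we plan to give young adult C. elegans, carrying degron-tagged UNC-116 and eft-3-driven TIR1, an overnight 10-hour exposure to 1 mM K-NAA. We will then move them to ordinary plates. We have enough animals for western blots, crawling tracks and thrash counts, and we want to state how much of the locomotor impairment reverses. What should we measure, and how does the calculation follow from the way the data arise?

Start with the protein. Let t be the time since removal, and let P(t) be the loading-corrected motor signal divided by that in untreated worms. Removing auxin does not restore destroyed protein, so P can stay low well into washout. Recovery can be only partial after a 3-hour pulse, weaker after 10 hours and minimal after 24.

Next, consider behaviour. It also reflects age and strain background, so define each deficit as D(t) = 1 − B(t)/C(t), where B is the mean score of pulsed worms and C is that of age-matched untreated worms of the same strain. Wild type is no substitute, since this line swims slightly worse even untreated. Pulsed TIR1-only worms check for auxin toxicity.

The obvious recovery fraction is [D(0) − D(t)]/D(0). Using it as the whole answer assumes that impairment peaks at removal. But behaviour can respond late, and swimming failure lags protein loss by hours even under continuous auxin.

After this pulse, crawling is slow at removal and normal a day later, so its fraction approaches one. Swimming appears unaffected at removal and is strongly impaired a day later. Its denominator is near zero, and discarding it as unaffected hides the defect. Prolonged shortage of the motor might explain this, or the pulse might trigger lasting damage. The calculation cannot assume either.

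It follows that we need P and every D at 0, 24 and 48 hours, reported as separate time courses. If controls also decline, we first address ageing, leaky degradation or toxicity. If only pulsed degron worms worsen, we map onsets over 1–24 hours of continuous auxin in adults, staggering starts so that all assays fall within about an hour. Onset order need not predict recovery.

Finally, read D against P. If D returns to zero, that defect is reversible even with P below one. If D persists after P returns, suspect lasting damage. If D persists with P low, withhold the word irreversible and try a shorter pulse or lower dose.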